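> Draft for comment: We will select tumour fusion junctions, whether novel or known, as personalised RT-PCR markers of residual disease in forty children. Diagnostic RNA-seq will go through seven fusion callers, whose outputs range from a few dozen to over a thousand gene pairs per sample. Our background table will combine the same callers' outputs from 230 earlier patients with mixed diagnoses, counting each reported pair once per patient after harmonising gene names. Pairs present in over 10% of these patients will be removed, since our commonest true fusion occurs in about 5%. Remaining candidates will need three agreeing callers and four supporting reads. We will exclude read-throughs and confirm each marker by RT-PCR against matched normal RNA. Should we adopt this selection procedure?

Most of this hangs on the idea that anything reported in over 10% of patients must be an artefact. Let's see whether a real fusion could earn the same count.

Several callers finding one event won't inflate it, because each patient counts once, and gene aliases are harmonised. A cohort dominated by one disease could do it, but our commonest true fusion is only about 5%. False markers getting through worry me less, given the read-through exclusion and matched normal RT-PCR.

However, that 5% describes patients who truly have a fusion, while the table counts patients in whom any caller reported the pair. Some callers emit over a thousand pairs per sample, and the requirements for three callers and four reads only apply afterwards. One permissive caller could therefore put a pair over the line with weak calls in just 24 patients. For our commonest fusion, about twelve real cases already take us halfway.

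Would that noise land on real fusion pairs? It could, because highly expressed genes, repetitive sequence and trace read misassignment between multiplexed samples all generate weak calls. From background knowledge, immunoglobulin loci and DUX4 are both real fusion partners and awkward to map. Collapsing to gene pairs also lets unrelated, spurious junctions count against a child's well-supported one. So a recurrent artefact and a true fusion with a noisy background look identical in this table, and RT-PCR can't expose the mistake because it only sees survivors.

I don't know how many markers we would lose, but I'm confident the 5% figure doesn't justify this cutoff. The repair needs no new sequencing. We can rebuild the table counting only calls that meet the same three-caller, four-read standard as candidates. Artefacts that regularly pass that standard will still be removed, and occasional ones still face laboratory confirmation. Then we can run the earlier patients' confirmed fusions through it, to check that none is blacklisted.

I wouldn't adopt the draft as it stands. Let's adopt it with the rebuilt table, once those known positives survive the frequency filter.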